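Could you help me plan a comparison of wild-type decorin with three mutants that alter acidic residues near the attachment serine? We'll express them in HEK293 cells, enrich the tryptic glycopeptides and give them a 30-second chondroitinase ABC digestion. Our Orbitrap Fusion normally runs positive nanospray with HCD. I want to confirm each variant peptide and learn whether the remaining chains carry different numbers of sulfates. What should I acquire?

Start with your usual polarity, one run per sample. Let HCD identify the variant, and let its precursor mass give the sulfate count. HCD strips sulfates extensively, so comparing fragments could hide a difference between mutants. Source loss is limited for trimmed chains of 6 to 18 sugars on this instrument.

1. Record MS1 at 120,000 resolution and HCD at 30% and 40%.
2. Add the mutant sequences to your database. Search serine additions of 993.2809 + 379.1115k + 79.9568s Da, also as neutral losses, for k disaccharides beyond the hexasaccharide and s sulfates.
3. Read s from the precursor within 10 ppm. Subtract one if a fragment 212.0086 Da above the bare peptide reveals phosphate.
4. Treat counts as minimums until you have overlaid precursor traces 79.9568 Da apart. Accept them if the lighter species is small or separately eluting. If not, soften the source. Adopt the new settings if its share drops, and keep your counts if it holds steady.

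Then compare wild type and mutants at equal chain length, using identical source settings.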